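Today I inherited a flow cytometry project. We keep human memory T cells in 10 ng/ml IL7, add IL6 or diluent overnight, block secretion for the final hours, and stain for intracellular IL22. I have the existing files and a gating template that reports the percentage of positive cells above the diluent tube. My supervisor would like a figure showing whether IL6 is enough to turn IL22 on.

A cell that needs both IL7 and IL6 to cross my gate would be negative in the diluent tube and positive in the treated one. The template would attribute it entirely to IL6, and no regating could reveal the mistake. I only know of this cooperation in a mouse lymphoma line, so new tubes must settle whether it happens here.

1. I will wash out the IL7, split the cells, and restore it to half.
2. Each half will receive 0, 1, 10 or 50 ng/ml IL6, diluted without IL7, or a positive control. The low doses matter because saturation can conceal cooperation.
3. I will add a viability dye and counting beads, since percentages among survivors can hide heavy losses.
4. Using IL22-positive frequencies among live cells, I will compute (both − IL7 only) − (IL6 only − diluent). Consistently positive values across donors indicate a more than additive response, provided deprived cells survive and answer the positive control.

The figure will show both halves. Its legend will note that washing may leave earlier priming intact and that an overnight negative cannot exclude a later effect.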